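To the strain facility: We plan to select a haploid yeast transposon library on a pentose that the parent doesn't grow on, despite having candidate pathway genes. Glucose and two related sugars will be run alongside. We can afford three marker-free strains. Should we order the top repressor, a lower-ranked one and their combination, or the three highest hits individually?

Thanks for the details. You will be ranking one-gene changes against a baseline of no growth. That can make a barely viable variant look outstanding, and leaves combinations unmeasured.

All three top hits might therefore grow miserably on the pentose, and you would write off a pathway that may simply be repressed at two points. The precedent is a single bacterial pair, with an unconfirmed mechanism, so for yeast we can only suspect it.

We recommend your first option, since a weak second hit can be needed despite doing nothing by itself. Choose a regulator with fitness above 1 and a t-score above 4 that scores strongly on a related sugar but not on glucose. Yeast generally lacks operons, so use the known targets of homologs to find complementary steps. We'll build all three strains together. Replicated curves against the parent on each sugar should show whether the double is worth keeping.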